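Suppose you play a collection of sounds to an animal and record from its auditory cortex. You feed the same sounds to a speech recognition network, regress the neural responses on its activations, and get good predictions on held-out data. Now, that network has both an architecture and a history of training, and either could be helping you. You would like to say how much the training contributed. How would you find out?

Everything hangs on what you call untrained. It is tempting to shuffle the learned weights, since that keeps their distribution. But learned weights tend to be large, and scrambling them can wipe out information about the sound, probably by saturating units. Default initialization usually gives small, full-rank matrices that let most of that information through. Use a damaged network as your reference, and training looks better than it is.

So first, and above all, create the network afresh with its default initialization. Load no trained weights and no normalization statistics. Keep the fixed preprocessing, and repeat for several seeds.

Second, run your regression directly on whatever the network receives, using the same time lags.

Third, build a strong spectrogram baseline, chosen on validation data. Include a cochleagram and a log-mel spectrogram, because uncompressed amplitudes are too easy to beat.

Fourth, check your control. Its early layers should predict about as well as their own input does. If they do far worse, go looking for saturated or silent units. Notice that I said their own input. An untrained network fed waveforms or a poor spectrogram can legitimately lose to your best baseline.

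Fifth, report trained minus re-initialized, with that baseline beside it. Expect a much smaller benefit from a network given spectrograms, since a waveform network probably also gets credit for learning something like a spectrogram.

Sixth, if you have already shuffled, split the gap: trained − shuffled = (trained − re-initialized) + (re-initialized − shuffled). Only the first bracket is improvement over an untrained network. The second comes from your choice of control.

The direct evidence here is thin. The penalty depends on the stimuli and may vary with activation functions and normalization, so measure that second bracket yourself. If it is near zero, either control gives you the same conclusion.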